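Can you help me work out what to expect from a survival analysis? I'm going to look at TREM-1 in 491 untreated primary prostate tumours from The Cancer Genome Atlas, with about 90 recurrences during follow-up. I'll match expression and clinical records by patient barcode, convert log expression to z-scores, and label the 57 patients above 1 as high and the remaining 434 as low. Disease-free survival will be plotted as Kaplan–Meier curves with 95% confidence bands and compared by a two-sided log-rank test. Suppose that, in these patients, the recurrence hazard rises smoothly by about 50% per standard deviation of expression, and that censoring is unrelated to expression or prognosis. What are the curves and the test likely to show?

Each tumour's RNA records its untreated state at surgery, and the stated hazard applies to that measured level. A tumour experiences nothing special on crossing a z-score of 1, so the cutoff could seem to govern the finding. With a smoothly rising hazard, however, any reasonable split gives the same expected direction. Fixing it beforehand affects effect size and power without manufacturing an association.

The more relevant limitation is the small high group. Assuming roughly normal expression, its mean lies about 1.7 standard deviations above that of the remainder, giving a hazard ratio near 2. Roughly 17 or 18 recurrences should fall in that group, against about 10 with no association. That is enough to make detection likely, though not assured.

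The high TREM-1 curve should therefore fall faster, with roughly 30% recurring during follow-up against 17% in the low group. Its confidence band will be wider, especially late, and may overlap the other. The log-rank test will probably be significant, typically with p around 0.01 to 0.04, although power is only roughly 60 to 70%. A miss would not contradict the effect, and a Cox model using continuous expression would raise power to roughly 95%.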